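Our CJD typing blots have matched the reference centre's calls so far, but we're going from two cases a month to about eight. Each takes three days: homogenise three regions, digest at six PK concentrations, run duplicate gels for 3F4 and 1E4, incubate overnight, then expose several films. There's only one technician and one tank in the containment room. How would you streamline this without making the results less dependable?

I'd cut the PK series first. Keep all three regions, since types can differ within a brain, but digest each at one standard concentration from your validated range. That takes you from 18 digests per case to three. Choose a dose where your controls read correctly with both antibodies, normally 50 µg/ml or more, because mildly digested type 1 may mimic type 2 with 1E4.

Batch two cases weekly, with type 1, type 2 and negative controls on each gel. Run the 3F4 and 1E4 gels together if the tank holds two, and keep the overnight incubation, which costs no labour. A digital imager, if available, would replace the repeated films.

Reserve the full titration for weak or absent signals, doublets, intermediate sizes or disagreement with histology, and freeze spare homogenate for it. Before switching, have someone blindly reread old films using only the chosen concentration, then confirm on about ten known cases, including mixed types. Leave decontamination steps unchanged.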